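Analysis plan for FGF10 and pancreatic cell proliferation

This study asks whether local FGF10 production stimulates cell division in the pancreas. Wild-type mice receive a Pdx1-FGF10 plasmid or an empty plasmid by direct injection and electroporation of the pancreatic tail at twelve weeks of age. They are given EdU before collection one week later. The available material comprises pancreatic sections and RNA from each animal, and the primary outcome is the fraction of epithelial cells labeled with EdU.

Tissue selection will follow standard practice. Sampling every lung lobe is warranted when this construct is present in embryos, where FGF10 appears to sustain lung bud cells that briefly express Pdx1. These animals first receive it locally as adults, long after that stage has passed, so the analysis will remain within the pancreas. We will verify expression with transgene-specific RT-PCR, score EdU blind to treatment, and report the difference from empty-plasmid controls with a 95% confidence interval, using the mouse as the unit of analysis.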